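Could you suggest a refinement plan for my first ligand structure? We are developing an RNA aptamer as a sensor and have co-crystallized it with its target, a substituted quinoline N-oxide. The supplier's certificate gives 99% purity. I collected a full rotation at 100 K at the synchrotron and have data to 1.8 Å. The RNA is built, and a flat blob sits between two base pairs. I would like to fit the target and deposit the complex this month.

Electron density records what was in the crystal during exposure, which a purity certificate cannot establish. A quinoline N-oxide's oxygen can shift onto carbon, probably forming the 2-quinolone. Radiation is the suspected cause, on limited evidence. Restraints from the catalog compound would keep the wrong isomer looking tidy, so find the oxygen first.

Calculate a difference map with no ligand or waters in the pocket. Set the ring's direction from its outline and substituents, test the flipped pose, and see which atom bears oxygen density. If it is nitrogen, keep your compound.

After refining the N-oxide, look around the ring. A negative oxygen peak suggests loss when alone, but migration when paired with positive density 1.2–1.4 Å from a neighboring carbon. In that event, give each isomer its own restraints and refine them identically. Judge by local residuals, oxygen versus ring B-factors, and contacts with the bases, since the quinolone nitrogen donates a hydrogen bond. Do not choose by R-free.

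Deposit the observed species with a matching chemical definition, and report what you added. If you cannot tell, retain the supplied compound and say so.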